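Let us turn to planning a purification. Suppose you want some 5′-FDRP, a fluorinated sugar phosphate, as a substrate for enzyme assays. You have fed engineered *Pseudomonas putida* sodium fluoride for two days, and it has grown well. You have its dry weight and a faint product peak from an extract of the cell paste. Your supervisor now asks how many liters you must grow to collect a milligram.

Scaling up from that peak would greatly overestimate the volume, and you would discard most of your product. Expect it mainly in the medium. Charge only confines molecules behind intact membranes, and fluoride can damage those despite healthy growth, although export may also contribute. So measure medium, wash and cells, calibrating below one micromolar. For each, multiply concentration by volume and divide by recovery, then express it as milligrams per liter of culture. Purify from the richest fraction, and divide your milligram by that figure times your expected purification yield.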